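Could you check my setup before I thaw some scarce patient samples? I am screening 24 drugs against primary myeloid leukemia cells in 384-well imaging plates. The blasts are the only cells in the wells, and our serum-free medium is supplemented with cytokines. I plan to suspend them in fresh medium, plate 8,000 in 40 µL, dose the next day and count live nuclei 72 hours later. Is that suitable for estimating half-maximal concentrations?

Yes, go ahead with fresh medium. It becomes a concern when primary leukemia cells are added to a stromal monolayer in serum-free conditions. That layer can detach and form mixed clumps that spoil image counts, which is the reason for suspending cells in stroma-conditioned medium in those assays. Your wells contain only blasts, so there is no layer to detach and no reason to prepare conditioning dishes.

1. Warm your usual medium with its cytokines, using the same formulation for every patient so that their results are comparable.
2. Thaw the cells quickly, dilute them gradually and wash out the cryoprotectant. Record their viability and count the live cells.
3. Suspend them in fresh medium at 200,000 live cells/mL. Dispensing 40 µL then gives your intended 8,000 per well. Mix the reservoir gently as you work, because settling causes uneven seeding.
4. Fill the outer wells with sterile buffer to limit evaporation, and incubate the plates overnight.
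5. Add each drug as a dilution series with replicate wells, keeping the solvent concentration constant. Distribute vehicle wells and a reliably lethal control across every plate.
6. After 72 hours, add your nuclear and viability stains. Let the cells settle or spin the plates briefly, then image the same fields in each well. Check a few images to confirm that the software outlines individual nuclei.
7. Confirm that vehicle wells retain enough live cells, that replicates agree and that the lethal control is clearly separated from vehicle.
8. Calculate percent survival as 100 × the live count in a treated well / the mean vehicle live count on that plate. Fit a four-parameter logistic curve against log concentration, and report each half-maximal concentration with its confidence interval. If the response is not reached within your dose range, report a bound instead of extrapolating.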